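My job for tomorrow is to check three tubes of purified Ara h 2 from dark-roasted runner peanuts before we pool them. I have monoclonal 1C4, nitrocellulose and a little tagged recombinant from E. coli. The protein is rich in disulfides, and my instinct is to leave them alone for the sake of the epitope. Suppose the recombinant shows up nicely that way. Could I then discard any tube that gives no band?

No, that rule could have me throwing out three good tubes. With its disulfides intact, Ara h 2 purified from roasted peanuts is invisible to 1C4 on a blot, even though it stains with Coomassie at the expected size. The recombinant shows up whether I reduce it or not. Its band would tell me that my antibodies and substrate are fine, while leaving me falsely confident about the other lanes.

My instinct suits antibodies that need intact disulfides, but for this one I have to reduce the natural protein. The thing to prepare is 4× buffer with 300 mM dithiothreitol (DTT), along with 200 mM Tris, 4% SDS, 40% glycerol and bromophenol blue.

For each tube, I'll combine 2 µg of protein in 15 µL with 5 µL of buffer and give it 10 minutes at 95 °C. After the gel and transfer, I'll use 1C4 at 1:1,000, develop the alkaline phosphatase color and look for isoforms at roughly 16–18 kDa.

There's no need to spend protein on untreated comparison lanes. All three aliquots get DTT.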